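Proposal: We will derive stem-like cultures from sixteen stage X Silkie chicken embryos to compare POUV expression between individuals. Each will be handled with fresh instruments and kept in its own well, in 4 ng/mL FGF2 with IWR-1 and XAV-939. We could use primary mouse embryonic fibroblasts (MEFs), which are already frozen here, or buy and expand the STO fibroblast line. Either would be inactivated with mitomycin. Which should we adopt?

Review: Mixing cells between individuals would ordinarily be the worry, but separate instruments and wells take care of it. The paragraph does, however, present two living supports as alternative supplies of one product. A shared species and cell type do not ensure that they will sustain the same cells, and convenience should decide only once their performance is known to be similar.

Here it is far from similar. On MEFs in this medium, most blastoderm cells differentiate, and sixteen embryos would probably leave you one or two cultures. Using what is in the freezer would sacrifice the comparison between individuals.

Buy the STO. Roughly three quarters of embryos give colonies on it with one WNT inhibitor, and nearly all can with both, whereas the combination does not rescue MEFs. The advantage has no established explanation and may vary with breed, so include a pilot on spare eggs. Specify 10 µg/mL mitomycin C for two hours, and freeze enough feeders for passaging as well as derivation. Keep both inhibitors and 4 ng/mL FGF2, and collect RNA early, as maintenance extends to only several passages.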